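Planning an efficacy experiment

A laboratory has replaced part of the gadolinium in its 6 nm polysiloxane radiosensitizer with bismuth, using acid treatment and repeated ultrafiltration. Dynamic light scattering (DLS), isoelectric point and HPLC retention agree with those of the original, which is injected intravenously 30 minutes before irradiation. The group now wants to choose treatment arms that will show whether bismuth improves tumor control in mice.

The arms depend on when each particle leaves the blood, which those assays cannot establish. Processing may remove the smallest particles, and DLS can overlook a 1–2 nm shift. Near the renal threshold of 6–8 nm, that could prolong circulation by hours and sensitize healthy tissue.

First, size both materials by Taylor dispersion with ICP-MS detection, fitting summed Gaussians to separate fragments. Calculate D = r²t/(24σ²) from capillary radius, mean elution time and temporal variance. Diameter is kT/(3πηD), with thermal energy kT and viscosity η.

Whatever the sizes, measure both at treatment dose in the tumor model. Sample at least three mice each at 30 minutes, 1, 4 and 24 hours and 7 days. Quantify each metal in blood, tumor, kidney, liver, spleen and in-field tissues. Give each particle an interval at which tumor content remains high while blood and neighboring tissue levels have fallen. Evidence for the size explanation is thin, so this time course decides.

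If the intervals differ, add arms irradiated at matched intervals. Otherwise, an advantage of timing could be credited to bismuth.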